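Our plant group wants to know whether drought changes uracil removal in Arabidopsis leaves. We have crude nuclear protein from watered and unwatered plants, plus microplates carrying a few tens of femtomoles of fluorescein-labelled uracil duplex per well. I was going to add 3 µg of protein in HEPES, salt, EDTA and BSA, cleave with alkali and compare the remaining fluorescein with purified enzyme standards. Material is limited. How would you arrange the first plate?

Spend that plate on finding the right amount of nonspecific competitor DNA. With only the bound duplex available, other nuclear proteins are likely to occupy it and exclude the glycosylase. Both treatments could then look inactive beside flawless standards. Suppression can begin around half a microgram per well, although that estimate is tentative and may differ in leaves, especially if your preparations carry over DNA.

Use 1 µg/ml herring sperm DNA as your starting condition, flanked by 0, 0.3 and 3 µg/ml. Test each with 3 µg of extract and with the standards. Adopt throughout the lowest level that gives the most extract cleavage and leaves the standards alone.

Reserve some extract-treated wells for a chase with excess pure enzyme before alkali. They should lose as much fluorescein as enzyme-only wells. Also check that a uracil-free duplex survives.

On the next plate, dilute both extracts. Calibrate remaining fluorescein as y = A·exp(−Bx) + C and solve for activity, x = −ln[(y − C)/A]/B. Judge drought effects away from the plateau, where activity scales with protein.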